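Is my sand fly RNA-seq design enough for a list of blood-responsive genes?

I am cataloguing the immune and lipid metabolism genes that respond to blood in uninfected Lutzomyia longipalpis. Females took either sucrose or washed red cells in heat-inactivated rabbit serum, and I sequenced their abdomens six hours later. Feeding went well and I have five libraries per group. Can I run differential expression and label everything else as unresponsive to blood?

Not yet, because your libraries describe a meal whose serum was heated. Complement and other blood components can keep working in an insect's gut, and heat disables some of them. Genes that respond to those components could land on your unresponsive list, however closely the replicates agree. In Aedes albopictus, hundreds of genes are sensitive to this preparation step, including immune and lipid genes. That evidence is narrow and may not carry over to sand flies, so check directly.

Take fresh serum from each rabbit and heat half at 56°C for 30 minutes, leaving the rest untreated. Mix both 1:1 with a shared batch of washed cells. Feed these meals and sucrose to one cohort on the same day. Adding a lone unheated group to your old libraries would confound meal with batch.

Build your catalogue from unheated versus sucrose. Use unheated versus heated to identify genes affected by heating, and heated versus sucrose to describe the processed diet, giving confidence intervals for each. If you cannot repeat the feed, write "no detectable change after a meal containing heat-inactivated serum."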